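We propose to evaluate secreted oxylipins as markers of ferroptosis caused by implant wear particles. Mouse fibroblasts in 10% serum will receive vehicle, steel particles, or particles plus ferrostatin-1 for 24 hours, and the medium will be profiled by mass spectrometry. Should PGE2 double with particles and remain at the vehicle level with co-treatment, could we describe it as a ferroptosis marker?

Reviewer's comment: The argument assigns whatever an inhibitor removes to a single pathway. That exaggerates the pathway's share whenever the inhibitor also trims another source of signal. Binding assays offer an example. An unlabelled competitor, meant to displace a probe from its receptor, can reduce binding of some peptide-bearing probes even on cells thought to lack the receptor, making binding look more specific than it is.

Your other source is resting prostaglandin output, which ferrostatin-1 can depress in healthy mouse fibroblasts, possibly because it depends on lipid peroxides. A general halving would conceal a doubling that had nothing to do with ferroptosis, and you would adopt a false marker.

The proposed result would therefore be insufficient. Add a group given only ferrostatin-1, confirm that its PGE2 is quantifiable, and judge co-treatment against it. Rescue requires the particle effect to shrink to near onefold, supported by the interaction in a two-way ANOVA on log concentrations. Please also incubate cell-free medium for 24 hours. Healthy cells consume its oxylipins and dying cells stop, so retain only candidates that exceed this control as well as vehicle.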